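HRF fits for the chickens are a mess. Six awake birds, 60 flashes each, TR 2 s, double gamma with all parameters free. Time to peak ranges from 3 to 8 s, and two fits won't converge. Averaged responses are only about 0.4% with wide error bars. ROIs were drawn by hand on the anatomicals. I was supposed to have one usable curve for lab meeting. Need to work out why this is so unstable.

I'm most likely asking too much of the data. Six or so free parameters trade off against each other with a noisy 0.4% response sampled every 2 s, so the 3 to 8 s spread isn't yet evidence of biology.

For lab meeting, I'll estimate each bird's response with a finite impulse response model over about 20 s, including drift and motion terms, and show the mean with its confidence interval across birds. Then I'll fit a single gamma to that mean, freeing only amplitude, peak time and width, with bounds and several starting values. If leaving out each bird moves the peak by less than about a second, it's usable.

If it's still unstable, I'll check these in order:

- My anatomical ROIs may dilute the signal. I'll select responsive voxels in the tectum, entopallium or Wulst using half the trials and see whether amplitude rises in the other half.
- Habituated birds may doze, and flashes may cause startle or eye closure. I'll plot motion around onset, check any video and drop affected trials.
- Timing may be limiting. Closely spaced, regular flashes overlap, and onsets locked to the TR sample the peak poorly.

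Failing that, I'll present the empirical average as preliminary. Next time I'll add a block localizer, use a 1 s TR and jitter flashes 15 to 25 s apart.

If they're dozing, I'll withhold water overnight, with ethical approval, and give a sip during each flash to hold their attention. Drinking should add little motion under rigid head fixation, but I'll pilot this in chickens, checking motion and amplitude. The curve then reflects light plus water, so I'll log jaw movements and keep to primary visual ROIs.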